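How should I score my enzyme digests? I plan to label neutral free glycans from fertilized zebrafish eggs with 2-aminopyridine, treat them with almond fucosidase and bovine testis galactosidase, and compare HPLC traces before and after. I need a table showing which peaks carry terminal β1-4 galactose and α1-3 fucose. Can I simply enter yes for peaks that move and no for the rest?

Before entering any "no", check that both enzymes cleave an authentic fucosylated antenna capped with Galβ1-4Gal. Zebrafish egg glycans assigned that cap can resist both, although nobody has put a number on the effect, so ordinary controls are not enough. Get each peak's composition by LC-MS, and flag hexoses beyond the core and one galactose per antenna as possible caps. Call either residue absent only if a digest proven on the cap, or an independent method such as NMR, supports it. Otherwise, enter stationary peaks as "resistant, unresolved".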